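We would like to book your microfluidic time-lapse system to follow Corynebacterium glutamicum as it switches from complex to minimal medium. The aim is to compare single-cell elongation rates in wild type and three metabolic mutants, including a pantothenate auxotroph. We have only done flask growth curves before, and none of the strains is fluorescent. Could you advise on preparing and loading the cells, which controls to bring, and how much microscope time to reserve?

I'd reserve one pilot day, then three independent runs of about 24 hours, each with two extra hours for setup. That assumes all four strains fit in separate channels on one chip. You don't need fluorescence, as phase contrast works well for measuring elongation.

Grow overnight cultures in BHI at 30°C, dilute that morning, and bring them at an OD600 of about 0.5 to 1. Dilute to roughly 0.1 to 0.3 for loading, aiming for one to three cells per chamber, with chambers about 1 µm high to maintain a monolayer. Filter all media at 0.2 µm and prewarm them to limit bubbles. For minimal medium, use CGXII with glucose, biotin and 30 mg/L protocatechuate, which supports iron uptake and is particularly important under flow.

Start with three hours in BHI, then switch for 16 to 20 hours. Image with a 100x objective every five minutes, covering ten to fifteen chambers per strain. Use the pilot to check focus stability and crowding, and to time the medium exchange with a dye. If chambers fill too soon, shorten the BHI phase or use open-ended growth channels.

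Include wild type in every run, plus controls switched from BHI to BHI and kept in CGXII throughout. The auxotroph needs CGXII with and without pantothenate (about 10 µM), and the other mutants need equivalent rescue or complemented controls. Allow extra runs if these exceed the chip's capacity. The auxotroph may grow for several generations on its coenzyme A reserves, so try the same shift with washed cells in flasks first, and book 36 to 48 hours if it slows late. If it keeps pace on the chip, pregrow it and wild type in CGXII with limiting and with ample pantothenate, then load directly into CGXII with and without the supplement. Earlier slowing after the limiting preculture, rescued by pantothenate, would point to reserves.

For analysis, C. glutamicum grows from its poles and snaps into a V at division, so check the segmentation on your pilot movies. Aim for at least 100 cells per condition, treating runs as your replicates. Please send your preferred dates, the other mutants' requirements and your flask doubling times with the booking.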